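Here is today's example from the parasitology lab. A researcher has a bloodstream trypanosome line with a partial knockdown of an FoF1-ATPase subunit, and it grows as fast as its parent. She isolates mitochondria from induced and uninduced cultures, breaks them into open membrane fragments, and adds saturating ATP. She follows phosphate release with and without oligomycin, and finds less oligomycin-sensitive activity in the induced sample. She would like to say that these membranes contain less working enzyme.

Subtract the rate with oligomycin from the rate without it, and compare that difference per milligram of protein between the samples. Use the linear part of each time course, a saturating inhibitor dose and independent preparations. Induced divided by uninduced gives you the fraction of oligomycin-sensitive activity remaining.

Now, some of you will remember that oligomycin can disappoint with these knockdowns. That happens when we ask living cells how much drug they tolerate. They have ATPase to spare, and their oligomycin EC50 barely moves. There we turn to carboxyatractyloside, because restricting ATP entry through the carrier exposes the weakness much more clearly.

But look at what is in her tube. The membranes are open, so ATP reaches the enzyme without any carrier. Blocking transport would tell her nothing. And she measures catalysis itself, so there is no growth requirement that a reserve of enzyme could quietly satisfy. Her reading is right. If the reduction holds across preparations, she can report less oligomycin-sensitive ATPase activity in the induced membranes.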